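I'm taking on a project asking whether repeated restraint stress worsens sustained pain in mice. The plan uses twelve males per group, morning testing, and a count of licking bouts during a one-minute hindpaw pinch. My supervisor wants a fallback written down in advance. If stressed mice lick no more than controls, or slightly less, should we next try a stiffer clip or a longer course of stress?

Both options turn up the input while trusting the same single readout. But a readout that shares its time with other responses needn't rise steadily. Once a more forceful response starts taking over, pushing harder can flatten the score or lower it.

In this assay the forceful response is paw shaking, which probably squeezes out licking in strongly reacting mice. I only have grounds to suspect this for stress, since the evidence comes from manipulating a brainstem circuit. If it applies, either fallback could deepen the drop. Stress can also produce real analgesia, so I'd have a believable wrong explanation waiting.

My next move should be to examine shaking, and I'd better make it a main outcome from the first cohort. I'll film a baseline, the pinch and five minutes after release, timing every episode of shaking and licking. Then I'll plot one against the other for each mouse. Extra shaking, with licking that persists after controls have quieted, would indicate sensitization despite the disappointing count. I'll consider analgesia only if responding falls overall and the mice move normally.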